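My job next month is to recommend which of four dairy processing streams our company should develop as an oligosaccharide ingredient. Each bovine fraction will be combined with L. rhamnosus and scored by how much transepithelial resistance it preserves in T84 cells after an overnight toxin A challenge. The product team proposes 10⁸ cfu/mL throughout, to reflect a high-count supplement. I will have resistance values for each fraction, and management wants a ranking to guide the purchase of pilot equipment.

The usual approach is to fix one generous bacterial dose and vary the ingredient, but that could make all four fractions look worthless. With milk oligosaccharides, this organism's protection peaks at a starting 10⁵ cfu/mL and vanishes above 10⁷. I could end up buying equipment on a ranking of noise.

Before ranking, I will cross each fraction, and a no-fraction control, with tenfold inocula from 10⁴ to 10⁸. I will start the fractions at 5 mg/mL, which works for lactose-depleted whey oligosaccharides. Bacteria go straight onto the cells, without antibiotics, 2 hours before a challenge of about 20 hours. Toxin-only and fraction-only wells give the comparisons, and 20% MRS broth shows that protection is detectable. I cannot set the dose from the bacteria-only wells, whose optimum is about a hundredfold too high.

If a fraction fails at every inoculum while the broth works, I will reconsider its concentration or pairing. I will confirm the best inoculum for the others and base my recommendation on their protection there.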